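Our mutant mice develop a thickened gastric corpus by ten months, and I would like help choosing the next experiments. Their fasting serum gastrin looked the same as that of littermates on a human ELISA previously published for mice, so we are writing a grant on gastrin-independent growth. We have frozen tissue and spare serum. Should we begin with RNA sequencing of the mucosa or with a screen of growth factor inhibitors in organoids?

Both options assume that gastrin is normal, which you have not yet shown. Limited evidence indicates that a published human kit can overlook even established mouse hypergastrinaemia. Before committing, test yours on about four known high-gastrin mice and four matched normals. Add spikes and dilutions, although these alone cannot demonstrate recognition of mouse gastrin. If the control groups separate about as expected, and high serum dilutes properly into the normal range, proceed with sequencing. Otherwise, remeasure your spare serum by a radioimmunoassay validated in mice, because gastrin could still be driving the growth.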